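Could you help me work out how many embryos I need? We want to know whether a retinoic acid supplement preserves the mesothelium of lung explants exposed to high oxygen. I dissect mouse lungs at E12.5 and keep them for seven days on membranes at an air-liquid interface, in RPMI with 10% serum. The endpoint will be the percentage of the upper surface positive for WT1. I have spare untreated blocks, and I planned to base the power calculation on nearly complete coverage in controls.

Stain those spare blocks before calculating anything, because your controls may have no scorable mesothelial layer, even on top. After a week in this system, WT1 and ALDH1A2 can both depart from their embryonic patterns without any treatment. More embryos cannot rescue an invalid endpoint, and neither can combining the two antibodies.

Include uncultured E14.5 lung in the run. If it shows a clean outline and independent control explants do not, suspect a culture effect. Record the mesothelium as not assessable, drop percentage coverage, and do not interpret gaps as oxygen injury.

Since your question needs culture, fix controls at intervals from explantation to look for a window in which the markers hold, or validate an independent lineage label. The evidence is limited and qualitative, so I cannot give you a safe day.

For secondary endpoints, try ACTA2, TAGLN, POSTN and EMCN, which tend to retain their patterns. Avoid relying on KDR.

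Once blinded controls score as normal on your chosen endpoint, use their mean and variability to calculate the sample size.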